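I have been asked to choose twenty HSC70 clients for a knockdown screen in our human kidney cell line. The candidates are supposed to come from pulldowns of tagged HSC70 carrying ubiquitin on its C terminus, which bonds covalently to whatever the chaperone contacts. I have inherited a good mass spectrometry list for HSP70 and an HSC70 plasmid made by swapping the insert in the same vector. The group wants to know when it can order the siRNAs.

The screen depends on the partner list, and that list depends on residue 48 of the fused ubiquitin. I will sequence the plasmid first. If it encodes lysine there, I will rebuild it as K48R before we order anything.

The good HSP70 list does not reassure me. HSP70 tolerates wild-type ubiquitin, whereas HSC70 can go from a thousand or so partners to practically none. Chains built on lysine 48 probably send the bait and its catch to the proteasome.

My plan is as follows.

1. I will put K48R in both baits, so that a difference in ubiquitin cannot pass for client preference.
2. I will make matching ΔGG controls, which lack the last two glycines and cannot conjugate, plus a ubiquitin-only control.
3. On a blot, I need to see a conjugate ladder from each active bait and none from ΔGG.
4. I will purify about twelve active and twelve ΔGG samples per bait under denaturing conditions. Halving that could cost most of the list.
5. I will normalize to recovered bait, impute missing values from the lowest 5% of intensities, and divide mean active intensity by mean ΔGG intensity. P-values will come from 1,000 label shuffles, with the false discovery rate held at 5%.
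6. I will remove ubiquitin-only hits, look for HOP, HIP and HSP90, and favor proteins that recur in independent experiments. I should expect only about half of an HSC70 list to return every time.
7. I will run the substrate-binding mutant V438F, also with K48R. Likely clients should drop out while the major co-chaperones stay.

My twenty will be recurring partners that V438F loses. The degradation explanation is inferred and the evidence comes from one cell line, so proximity biotinylation, which needs no fused ubiquitin, would be a useful check on my choices.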